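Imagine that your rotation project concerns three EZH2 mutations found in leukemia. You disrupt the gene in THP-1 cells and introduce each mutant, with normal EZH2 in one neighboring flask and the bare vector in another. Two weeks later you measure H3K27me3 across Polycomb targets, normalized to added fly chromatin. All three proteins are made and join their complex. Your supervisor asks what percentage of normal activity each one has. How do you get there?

Define zero with one more flask, grown alongside and rescued with catalytically dead EZH2 that expresses and assembles normally. Subtract its signal from both mutant and wild type, divide the first difference by the second, and multiply by a hundred.

Why not the bare vector? Cells missing EZH2 can accumulate EZH1, which seems to cover some of the work. Give them any assembling EZH2, even a useless one, and EZH1 drops. You would shortchange your mutants by subtracting help they never received. The support is correlative and from one line, so compare both baselines yourself.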